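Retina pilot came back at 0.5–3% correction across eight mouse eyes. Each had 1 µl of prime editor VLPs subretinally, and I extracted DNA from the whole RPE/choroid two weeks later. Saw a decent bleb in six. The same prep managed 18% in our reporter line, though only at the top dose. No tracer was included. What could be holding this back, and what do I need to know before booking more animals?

Low potency is my main suspect, since 18% at the top reporter dose leaves little margin in 1 µl. Sampling probably lowers the figure further.

- Titrate a thawed aliquot, ideally against the mouse allele. Aim for severalfold more activity per microlitre through better guide loading, guide design or concentration. If the spacer has an extra 5′ G, test a 20-nucleotide version in cells, since that overhang can reduce VLP potency at some targets.
- Whole RPE/choroid dilutes treated RPE with untreated cells. Practise isolating RPE from spare eyes.
- Reflux or misplaced injections lose dose. Check whether the two eyes without good blebs scored lowest.
- Sequence untreated tissue, because 0.5% may be near background.

Once potency improves, book a small pilot with fluorescein or OCT to confirm blebs and a little GFP vector to mark the treated area. Sequence that RPE separately: strong local editing implicates coverage, while weak editing implicates potency or entry.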